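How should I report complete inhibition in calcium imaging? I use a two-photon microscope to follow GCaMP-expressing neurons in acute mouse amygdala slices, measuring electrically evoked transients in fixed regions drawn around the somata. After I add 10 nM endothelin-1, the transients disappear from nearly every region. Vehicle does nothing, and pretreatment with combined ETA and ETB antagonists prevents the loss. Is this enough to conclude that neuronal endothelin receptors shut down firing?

That conclusion would credit neuronal receptors with something blood vessels may have done. Vessels remain contractile in acute slices, and 10 nM endothelin-1 is well within the range that constricts them. The resulting movement can carry somata out of your regions or focal plane, and injury is also possible. Your controls would look the same either way, since the antagonists block vascular receptors and vehicle causes no constriction.

Inspect your raw movies for displacement, then redo the experiment at picomolar doses. Per 50 mL of perfusate, 25, 50 and 100 µL of a 100 nM solution give 50, 100 and 200 pM. Expose each slice only once, and image a large neighboring vessel before and throughout. Take the highest dose at which its diameter and your cells' positions hold for 30 minutes. About 200 pM is likely, but support for that figure is limited, so trust your images.

Repeat the vehicle and antagonist conditions there, adding antagonists alone. Look for weaker responses in cells that stay in focus and still respond to stronger stimulation.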